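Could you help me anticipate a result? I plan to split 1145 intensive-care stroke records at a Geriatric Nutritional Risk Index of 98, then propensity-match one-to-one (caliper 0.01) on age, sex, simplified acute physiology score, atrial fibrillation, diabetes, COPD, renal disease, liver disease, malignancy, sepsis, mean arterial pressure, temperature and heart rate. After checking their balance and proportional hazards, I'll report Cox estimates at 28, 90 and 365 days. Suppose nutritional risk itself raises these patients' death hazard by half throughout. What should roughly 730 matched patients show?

Propensity matching makes the groups comparable on the variables in the score, and Cox regression then compares their death rates among patients still at risk. A constant effect gives about the same hazard ratio at every horizon, with precision improving as deaths accumulate.

Unmatched factors such as haemoglobin or coronary disease could still differ, but they would need to be both strongly imbalanced and strongly prognostic after matching on age, severity and related comorbidities. As a rough example, a ten-percentage-point excess of a condition that raises hazard by 40% inflates the estimate by only 3–4%, moving 1.50 to about 1.55. That is well within sampling error.

Expect hazard ratios near 1.5 at 28, 90 and 365 days for the low-index group. With, say, 150 early deaths, the 95% interval would be roughly 1.1–2.1, narrowing to roughly 1.2–1.9 with 300 deaths by one year. If 30% of the higher-index group had died by a given time, about 41% of the at-risk group would have.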